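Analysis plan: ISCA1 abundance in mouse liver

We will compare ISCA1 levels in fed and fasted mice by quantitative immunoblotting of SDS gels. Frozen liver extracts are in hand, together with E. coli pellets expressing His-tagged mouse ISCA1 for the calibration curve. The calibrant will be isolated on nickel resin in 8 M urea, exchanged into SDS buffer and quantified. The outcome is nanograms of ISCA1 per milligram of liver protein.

The calibrant will be prepared on the open bench as usual. Atmosphere matters when folded ISCA1 must retain its iron–sulfur cluster, since anaerobic handling can precipitate it and air alters the clusters of some proteins. Reports are mixed, so anyone needing loaded protein should check their own construct.

Here, purification in 8 M urea deliberately unfolds the protein, and the blot measures only polypeptide. No comparison of atmospheres is needed. We will verify purity, run a dilution series on every blot, and interpolate the liver signals within its linear range.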